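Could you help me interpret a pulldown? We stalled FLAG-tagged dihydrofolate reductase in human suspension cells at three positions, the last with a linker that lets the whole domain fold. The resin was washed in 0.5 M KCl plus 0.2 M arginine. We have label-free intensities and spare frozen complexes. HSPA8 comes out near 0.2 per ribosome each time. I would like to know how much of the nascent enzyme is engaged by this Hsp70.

The usual reading is that at least a fifth is engaged, since washing removes chaperones. It overlooks that washing can also create sites for them. High salt can detach the 40S and uncover proteins such as eL24, which Hsp70 appears to treat as substrates. I would proceed this way.

1. Express iBAQ values relative to the 60S protein average. Expect about one nascent chain. Low 40S levels with recovered eIF6 mean the subunit interface is open.
2. Plot HSPA8 beside eIF6 across your constructs. Its indifference to folding already hints at a shared site.
3. Exchange the spare complexes into arginine-free HEPES with magnesium and 100 mM KCl. Add 1 mM DSBU for one hour at 25 °C, then search the spectra against every component. This step matters most.
4. Verify that the enzyme forms crosslinks, then identify HSPA8's partners.

Exclusively ribosomal partners would make your 0.2 probable background, with no bearing on cotranslational engagement. Support for this explanation is narrow, and missing links cannot exclude binding, so follow up with a milder purification.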